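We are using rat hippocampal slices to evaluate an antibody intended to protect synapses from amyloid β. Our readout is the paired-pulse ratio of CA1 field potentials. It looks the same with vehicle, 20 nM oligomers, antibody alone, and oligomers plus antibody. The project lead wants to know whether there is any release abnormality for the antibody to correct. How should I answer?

A paired-pulse ratio (PPR) is measured through postsynaptic receptors, so it can stay constant while release changes. Tell your lead that the question remains open. Low oligomer concentrations can boost release, whereas several hundred nanomolar may depress it.

The deciding experiment is FM1-43 unloading or pHluorin imaging across all four conditions. These readouts do not depend on AMPA receptors and should take priority over a conflicting PPR. Look for an oligomer effect first, then ask whether the antibody prevents it.

Oligomers may desensitize receptors at rest, leaving less desensitization for the first pulse to cause. That would inflate PPR and disguise extra release. The evidence is thin and unreplicated, and findings on whether desensitization normally lowers PPR are mixed. Check it in your rats with this supporting protocol:

1. Apply 100 µM cyclothiazide, a desensitization blocker, in every arm, keeping solvent and duration equal. It can influence release and inhibition, so follow slices without it on the same schedule to separate drug effects from drift.
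2. Give responses at least 10 minutes to level off, and inspect them for population spikes.
3. Take baselines at several spacings, including 25 and 50 ms. Add the assigned treatments, maintain cyclothiazide, and record again 30 minutes later.
4. Compute PPR = mean second slope / mean first slope, and compare its change across arms. A bigger first response with lower PPR points to enhanced release. The opposite pattern points to reduced release.
5. Using fresh slices, apply oligomers or vehicle first and cyclothiazide second. Estimate the bias as ΔPPR(vehicle) − ΔPPR(oligomers), with Δ being the cyclothiazide-induced change, and test that interaction itself.

Masking predicts a positive difference: vehicle slices gain PPR with slight response growth, while oligomer slices grow more with little PPR change. If vehicle PPR fails to rise, your results do not support masking.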